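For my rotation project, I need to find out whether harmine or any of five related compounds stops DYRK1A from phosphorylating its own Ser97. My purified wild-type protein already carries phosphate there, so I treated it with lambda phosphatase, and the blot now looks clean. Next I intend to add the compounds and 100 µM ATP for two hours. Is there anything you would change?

Expect even your vehicle lane to stay nearly blank. Ser97 phosphorylation belongs to folding, and removing the phosphate does not return mature DYRK1A to that stage.

Make Y319E or Y319D instead, express it in E. coli for 24 hours at 6 °C, and purify it cold without phosphatase. You need both changes: chilling postpones the reaction, and the acidic residue imitates the activation-loop phosphorylation it seems to require. Chilled wild type stays unresponsive, and the corresponding Tyr321 mutants aggregate. Once your mutant gains p-Ser97 with ATP at 37 °C, start the harmine series.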